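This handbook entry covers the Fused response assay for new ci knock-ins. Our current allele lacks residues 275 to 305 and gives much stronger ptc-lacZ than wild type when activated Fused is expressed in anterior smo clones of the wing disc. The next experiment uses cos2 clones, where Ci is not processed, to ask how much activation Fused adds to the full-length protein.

1. List lost and retained Fused sites, checking S218, S286/T294, S1230 and S1382. This allele loses S286/T294.
2. Predict no rise without Cos2, and quite possibly a fall of a third or more. Its hyperactivity is a poor guide, because one deletion can both relieve inhibition and remove activating sites. Cos2 probably helps Fused work through an incomplete set.
3. Use the knock-in as the sole Ci source. Include dose-matched wild type throughout, since its strong rise without Cos2 shows that the kinase works there.
4. Compare smo and smo cos2 clones, each with and without activated Fused, so that genotypes match.
5. Divide clone intensity by same-experiment wild-type border intensity. Subtract the value without added Fused and test two-sided, because inhibition is plausible.
6. Stain full-length Ci to check abundance, and score anterior Engrailed because ptc-lacZ can saturate.
7. Compare borders with and without Fused kinase activity, since these clones do not predict normal signaling.
8. Confirm with point mutants. The reversal has limited support, and the role of S286/T294 alone is untested.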